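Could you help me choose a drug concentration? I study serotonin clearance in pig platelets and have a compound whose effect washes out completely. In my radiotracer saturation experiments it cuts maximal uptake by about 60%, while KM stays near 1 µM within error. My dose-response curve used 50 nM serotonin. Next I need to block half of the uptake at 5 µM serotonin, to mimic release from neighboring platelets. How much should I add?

Most people would call this noncompetitive and reuse the existing IC50. You might then add severalfold too much. Working transporters collect in the inward-facing state, so serotonin strengthens any drug that favors that state. The accompanying KM decrease often disappears into the error of inhibited uptake.

Your priority is to titrate the compound at 0.05, 1 and 5 µM serotonin on one platelet preparation. Stay within linear uptake, and preincubate exactly as you did for the saturation experiments. Take your working concentration from the 5 µM curve.

Next, divide the IC50 at 0.05 µM by that at 5 µM, and obtain a confidence interval. A narrow interval around 1 supports constant potency. One wholly above 1 indicates that an uncompetitive component predominates.

For other serotonin levels, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]) and the constants describe resting and saturated transporter, respectively.

A threefold gain is plausible, but that estimate has little evidence behind it. Your titrations will show whether it applies to pig platelets.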